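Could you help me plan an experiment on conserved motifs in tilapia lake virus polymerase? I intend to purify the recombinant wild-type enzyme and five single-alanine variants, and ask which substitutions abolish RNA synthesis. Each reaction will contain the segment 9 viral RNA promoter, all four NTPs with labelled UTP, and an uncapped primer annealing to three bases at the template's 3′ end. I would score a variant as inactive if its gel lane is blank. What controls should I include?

Change the primer first, because your design can give a blank lane even with healthy wild-type enzyme. On this promoter, an uncapped three-match primer gives a weak band with ATP and UTP and no detectable product with all four NTPs. A primer with two matches gives product in both. CTP probably displaces the poorly seated three-match primer, although that mechanism is still conjecture.

1. Order a primer that pairs with only the first two template bases. Its last nucleotide will then lie opposite the base at the active site's +1 position. An uncapped 9-mer works, and capped 11- to 13-mers with the same ending give stronger bands, which helps when you are looking for residual activity.

2. Validate the assay with wild type before spending any variant protein. The contrast between overlaps is repeatable, but it has been judged by eye and for just one uncapped pair. Run both uncapped primers on one gel with ATP and UTP, with rising CTP added, and with all four NTPs. Include the capped primer if you intend to use it.

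3. Compare all the extended RNA in each lane. A short band that disappears may simply have been extended further.

4. Check that the variants are intact, properly assembled complexes, and use equal amounts of each. Otherwise a folding defect could pass for a catalytic one.

5. Assay every variant with the two-match primer in the partial and full mixes, using replicates. Put wild-type and no-enzyme controls on every gel, along with a wild-type dilution series to show your detection limit.

6. Expect some read-through bands and, in the full mix, two long products that have yet to be identified. Do not mistake these for effects of a substitution.

Call a variant inactive, to your detection limit, only when it gives no product with the two-match primer while wild type clearly does on the same gel.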